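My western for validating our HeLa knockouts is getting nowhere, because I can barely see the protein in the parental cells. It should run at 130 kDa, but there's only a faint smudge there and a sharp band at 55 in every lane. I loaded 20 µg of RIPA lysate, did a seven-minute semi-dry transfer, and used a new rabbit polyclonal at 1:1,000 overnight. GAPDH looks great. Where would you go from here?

I'd fix the transfer first. Seven minutes semi-dry can leave much of a 130 kDa protein in the gel, and GAPDH is small enough to look great regardless. Use a 7.5% or gradient gel and wet transfer to 0.45 µm PVDF, either at 100 V for 90 minutes with cooling or at 30 V overnight in the cold room, in Tris-glycine with 10% methanol. Ponceau stain the membrane and Coomassie stain the gel afterward to confirm that the large proteins moved.

The next possibility is low abundance or poor extraction. On that same gel, load 20 and 50 µg of fresh parental lysate, made with protease inhibitors and briefly sonicated, beside 50 µg of each knockout. Check HeLa expression in the Human Protein Atlas or DepMap, and include a positive control, ideally cells overexpressing your target or a line known to make plenty. If it's a multipass membrane protein, warm samples at 37 °C for 30 minutes instead of boiling, which can aggregate it.

The third suspect is the antibody. A sharp 55 kDa band that's equally strong in parental and knockout lanes is most likely cross-reactivity. Take one full image, then cover that region for a longer exposure with a high-sensitivity substrate, so it doesn't dictate the automatic exposure. Keep the primary at 1:1,000 for now, and try 1:500 if the blot is clean but weak.

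If a 130 kDa band appears in the parental cells and disappears in the knockouts, you have your validation. If only the positive control shows it, HeLa levels are too low, so enrich by fractionation or immunoprecipitation. If even that control is blank despite good transfer, switch to a knockout-validated antibody, preferably recognizing an epitope downstream of your cut.

Meanwhile, sequence the edited locus, bearing in mind that HeLa often carries three or more copies. Frameshifts in every allele with no wild-type sequence, backed by targeted mass spectrometry or a functional assay, can make the case if the western never cooperates.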